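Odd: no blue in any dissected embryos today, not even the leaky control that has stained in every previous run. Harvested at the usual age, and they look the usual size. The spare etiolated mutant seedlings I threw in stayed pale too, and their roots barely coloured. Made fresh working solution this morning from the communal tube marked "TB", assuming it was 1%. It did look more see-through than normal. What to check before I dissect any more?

Suspect the dye, since roots should stain strongly whatever the genotype. Most likely the tube held working-strength solution that you diluted again. Otherwise, the dilution slipped or "TB" is something else, such as trypan blue.

Make your own stock from labelled toluidine blue O powder, 0.1 g in 10 ml water, and dilute to your usual strength, typically 1 in 20 for 0.05%. Stain spare mutant seedlings in this and this morning's solution side by side for your usual time. If only the new one works, carry on dissecting. If both fail, check the diluent and rinse, since acid or ethanol weakens staining, and borrow a proven batch.

Keep uncut siliques on the plant meanwhile, and don't score today's embryos as negatives.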